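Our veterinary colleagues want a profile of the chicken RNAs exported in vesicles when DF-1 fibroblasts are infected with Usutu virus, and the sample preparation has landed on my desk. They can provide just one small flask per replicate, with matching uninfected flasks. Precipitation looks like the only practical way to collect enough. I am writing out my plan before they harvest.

RNase A has to be in the medium before I heat it to 56°C. Usutu is a flavivirus, so its particles should break while vesicles largely hold, and the enzyme can then digest whatever spills out. Warming without enzyme would leave some viral RNA, and enzyme without warming would never get inside. With neither, virions would join my pellet, waste reads and perhaps contribute chicken RNA that software could not distinguish from real cargo.

My bench day starts with an hour's clarification at 5,000 × g and 4°C. Then comes RNase A at 1 U/mL, with no detergent, followed by the full hour at 56°C. A 15-minute spin at 3,000 × g and 4°C takes out the denatured serum protein. I keep the liquid and add ExoQuick-TC according to its instructions. Once I have a pellet, I draw off all the supernatant and immediately add guanidinium lysis reagent to disable the remaining enzyme. Uninfected flasks get exactly the same handling, since otherwise I'd be measuring the effect of heating.

I can't assume that something established only for West Nile virus in A549 medium will transfer. I'll ask for a practice harvest and split it three ways, leaving one portion alone, heating another, and giving the last both RNase and heat. Each pellet gets a plaque assay and Usutu RT-PCR. I proceed only if both tests detect virus in the first and neither does in the last, keeping our usual containment meanwhile.

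For the vesicles, I want electron micrographs of intact particles near 100 nm, an RNA-selective dye signal, and CD9, CD63 and Hsp70 bands, using antibodies that recognise chicken proteins. RT-qPCR of a few host RNAs in uninfected preparations, with and without treatment, will flag losses, although some could be external RNA. These samples won't tell us whether untreated vesicles carry Usutu RNA.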